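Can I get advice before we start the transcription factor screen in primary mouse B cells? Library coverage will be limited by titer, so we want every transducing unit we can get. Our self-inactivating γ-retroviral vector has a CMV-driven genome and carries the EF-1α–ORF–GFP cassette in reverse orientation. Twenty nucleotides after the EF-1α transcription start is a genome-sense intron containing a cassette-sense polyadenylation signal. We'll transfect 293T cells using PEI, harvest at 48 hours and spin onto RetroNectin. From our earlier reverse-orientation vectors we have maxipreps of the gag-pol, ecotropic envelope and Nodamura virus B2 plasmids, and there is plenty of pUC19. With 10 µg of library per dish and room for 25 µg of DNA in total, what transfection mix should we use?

The cassette runs backwards, so my first concern is what happens when CMV and EF-1α both fire in the same 293T cell. Ordinarily their transcripts would pair over kilobases, exposing the genome to cleavage and provoking translational shutdown. B2 binds double-stranded RNA, which would explain its place alongside the earlier vectors.

Here, though, the EF-1α transcript travels twenty nucleotides, enters the intron sequence backwards and meets a polyadenylation signal. It cannot splice that signal away, because the splice sites belong to the other strand. It should end as a short stub, with the downstream RNA degraded in the nucleus.

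The genomic transcript sees no such signal and loses the intron. Once exported, it shares only about twenty complementary nucleotides with the stub, too few for efficient PKR activation or Dicer cleavage. The stub could pair with unspliced genomes, but I expect those to be a minority, and excised introns are disposable. Some readthrough is possible, though probably too little to justify B2.

Next the spliced genome is packaged, and its provirus will express the full cassette. Could that restore antisense RNA in the producers through reinfection? Human cells lack a functional ecotropic receptor, so that route is closed. In mouse B cells, the inactivated LTR should supply little opposing transcript. That leaves B2 with little to rescue, and packaging supply as the more likely limit. Extra envelope risks toxicity, so gag-pol gets the larger share.

I would use 10 µg of library, 7.5 µg of gag-pol, 2.5 µg of ecotropic envelope and 5 µg of pUC19 per dish, leaving out B2 and keeping the usual PEI ratio. My one check would be to titer a pilot dish on activated mouse B cells before scaling up, since producer GFP should be dim by design. I am fairly confident about omitting B2, and less sure that these exact proportions are optimal.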